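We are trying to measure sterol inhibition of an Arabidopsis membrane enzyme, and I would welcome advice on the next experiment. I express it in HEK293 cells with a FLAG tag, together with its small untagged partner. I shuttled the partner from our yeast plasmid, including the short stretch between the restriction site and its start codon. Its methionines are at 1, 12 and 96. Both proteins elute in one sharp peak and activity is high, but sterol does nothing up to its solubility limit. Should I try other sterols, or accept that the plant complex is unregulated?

Hold off on both until you know the partner is complete. The stretch from your yeast plasmid could be promoting a start at Met12. A partner missing its first eleven residues might give that same sharp peak and high activity while being unable to inhibit the enzyme.

Amplify the gene afresh so that only a clamp, a cloning site and a Kozak element precede it in the primer. Retain its own second amino acid and leave the N-terminus untagged. In parallel, make a version beginning at Met12. Read both plasmids from the promoter across the far junction.

The expected difference is just 11 × 0.11, about 1.2 kDa, so load the two complexes and your existing preparation in adjacent lanes of a high-resolution gel. A doublet, or migration with the short version, points to truncation. Mass spectrometry can confirm it.

Next, repeat the sterol titration with both new complexes and the enzyme by itself, comparing specific activities too. This explanation has limited support and may not apply, but screening other sterols is only informative with a full-length partner.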